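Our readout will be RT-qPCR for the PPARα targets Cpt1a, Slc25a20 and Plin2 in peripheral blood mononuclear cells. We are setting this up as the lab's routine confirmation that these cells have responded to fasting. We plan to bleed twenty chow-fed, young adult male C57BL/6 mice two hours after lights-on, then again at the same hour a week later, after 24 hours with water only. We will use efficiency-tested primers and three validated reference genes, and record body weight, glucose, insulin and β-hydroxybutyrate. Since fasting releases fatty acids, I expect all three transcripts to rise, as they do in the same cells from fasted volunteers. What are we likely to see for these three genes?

I'll start with the contrast. Two hours after lights-on, the mice have recently finished their night's feeding, and 24 hours without food is a severe fast. I expect lower weight, glucose and insulin, and higher β-hydroxybutyrate. Matching the hour handles circadian phase, and a week should allow substantial recovery from a small bleed.

Will the cells sense the fatty acids? PPARα is scarce in mouse leukocytes compared with liver, but PPARδ can drive the same genes. Modest induction per cell is plausible.

But am I comparing the same cells? A day's fast is far harsher for a mouse than for a volunteer. Corticosterone rises, circulating monocytes fall sharply, and lymphocytes redistribute, including to the marrow. The second bleed will probably contain fewer cells in different proportions, and bulk qPCR averages over whichever remain.

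I need to see whether that could be big enough. Suppose monocytes fall from 10% to 2% of the RNA and express a target at ten times the lymphocyte level. The average goes from 1.9 to 1.18, a drop of nearly 40%, which erases a true 1.6-fold induction. With threefold enrichment, the drop is only 13%. These numbers are illustrative, but they put the distortion in the same range as the signal and make it gene-specific. I worry most about Plin2, since lipid droplet storage is prominent in myeloid cells.

Stable reference genes won't correct for a target concentrated in a departing population. The metabolites will confirm that the mouse fasted, but cannot show that these cells responded.

So I wouldn't count on all three rising. I expect a modest, possibly mixed pattern, with Cpt1a likeliest to rise, Slc25a20 less certain, and Plin2 most at risk of staying flat or falling despite a successful fast. Before adopting this as routine confirmation, I'd use this cohort to validate it, counting subsets by flow cytometry at both bleeds and measuring the three transcripts in a sorted population, pooling mice if necessary.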